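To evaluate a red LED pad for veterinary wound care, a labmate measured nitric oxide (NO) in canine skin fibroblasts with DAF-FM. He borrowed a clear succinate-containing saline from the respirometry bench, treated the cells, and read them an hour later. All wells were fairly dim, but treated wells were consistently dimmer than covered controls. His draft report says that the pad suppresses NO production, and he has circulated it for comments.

The conclusion goes beyond the data, because the borrowed saline may have determined the direction. Red light can push this signal down by roughly a fifth in succinate, yet raise it modestly in pyruvate and leave it unchanged in unfueled cells. Succinate can also leave the baseline very low. More replicates in the same saline would reveal none of this.

The next plate needs three versions of Dulbecco's phosphate-buffered saline, containing 8 mM sodium pyruvate, 8 mM succinate or no substrate. Treat pyruvate as the reference condition. Give each version 5 µM DAF-FM diacetate and its own foil-covered controls, then expose at 37°C without altering the pad's settings. Include scavenger wells to test for NO and lit wells containing only dye and buffer.

Measure straight afterward and for several hours, using slopes for any claim about production. Show raw intensities and 100 × (treated − control)/control separately for each fuel and time.

The reversal is known from only one retinal line, wavelength and dye, so canine fibroblasts may differ. For now, he can report only lower fluorescence in succinate saline.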